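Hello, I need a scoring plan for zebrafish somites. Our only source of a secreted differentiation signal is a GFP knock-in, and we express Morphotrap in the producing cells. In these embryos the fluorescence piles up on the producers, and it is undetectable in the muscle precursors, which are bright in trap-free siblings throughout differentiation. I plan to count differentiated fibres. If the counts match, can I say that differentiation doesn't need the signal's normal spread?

Count fibres at the same stage and somite level in trap embryos and their siblings, and read the comparison as you planned. A normal phenotype misleads when a trap fails to capture its ligand, as Morphotrap on worm muscle visibly fails to do with YPET-tagged EGL-17. Your ligand accumulates on the trap tissue and is lost from the target cells in the very embryos you will score, so that problem is absent. If the counts match, report that these fibres differentiate without the signal's normal spread.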